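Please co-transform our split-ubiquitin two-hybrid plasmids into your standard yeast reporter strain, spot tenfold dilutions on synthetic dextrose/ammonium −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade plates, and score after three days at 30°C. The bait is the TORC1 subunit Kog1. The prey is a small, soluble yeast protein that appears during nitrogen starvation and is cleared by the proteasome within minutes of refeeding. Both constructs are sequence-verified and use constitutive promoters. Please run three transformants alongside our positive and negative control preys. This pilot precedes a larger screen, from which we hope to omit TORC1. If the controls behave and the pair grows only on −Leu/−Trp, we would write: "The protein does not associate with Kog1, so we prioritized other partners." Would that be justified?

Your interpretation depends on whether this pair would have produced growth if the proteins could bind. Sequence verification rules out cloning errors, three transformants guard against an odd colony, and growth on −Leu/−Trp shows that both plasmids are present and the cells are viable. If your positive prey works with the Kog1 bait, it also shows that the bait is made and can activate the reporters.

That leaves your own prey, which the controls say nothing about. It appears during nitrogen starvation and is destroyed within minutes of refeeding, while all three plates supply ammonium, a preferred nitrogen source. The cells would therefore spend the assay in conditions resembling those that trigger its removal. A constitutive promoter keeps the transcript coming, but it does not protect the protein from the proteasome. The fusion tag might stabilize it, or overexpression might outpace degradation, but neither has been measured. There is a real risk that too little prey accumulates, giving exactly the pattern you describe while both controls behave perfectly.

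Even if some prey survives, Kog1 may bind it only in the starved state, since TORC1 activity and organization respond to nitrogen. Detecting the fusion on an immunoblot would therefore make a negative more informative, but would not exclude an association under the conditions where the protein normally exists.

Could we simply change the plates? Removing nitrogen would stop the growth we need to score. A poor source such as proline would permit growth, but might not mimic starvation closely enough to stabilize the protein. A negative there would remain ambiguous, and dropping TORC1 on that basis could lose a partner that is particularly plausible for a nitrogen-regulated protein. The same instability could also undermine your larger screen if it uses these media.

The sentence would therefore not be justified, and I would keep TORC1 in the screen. Keeping it helps only if the assay can detect it, though, so we need a way to stop the degradation while leaving the nitrogen in. You have already identified the proteasome as responsible, which makes it the natural target. Blocking nutrient signalling with rapamycin would instead suppress the growth we score and disturb the complex containing your bait.

One might expect a proteasome inhibitor either to stay outside yeast or to stop them dividing, and no argument from your description would locate a usable dose. Experimental evidence suggests that a trace of SDS lets the drug in while colonies still appear in three days. The working mixture is 75 µM MG-132, 0.003% SDS and 0.5% DMSO, although it has not been widely tested or optimized.

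We will add that to all three agars and spot your transformants and control preys on these and on matching plates lacking only MG-132. If your pair outgrows the negative control only with the drug, degradation was probably masking binding, and the larger screen should use those plates. If it still fails, we will blot for the prey to see whether it actually accumulated before you lower Kog1's priority.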